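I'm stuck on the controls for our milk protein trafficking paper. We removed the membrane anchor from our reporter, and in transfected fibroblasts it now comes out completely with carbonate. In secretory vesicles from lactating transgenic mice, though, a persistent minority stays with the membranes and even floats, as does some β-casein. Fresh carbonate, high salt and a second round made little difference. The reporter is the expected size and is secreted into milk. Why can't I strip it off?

My best bet is incomplete extraction, since β-casein stays too. In casein-filled vesicles, carbonate can leave contents floating with the membranes even with saponin, DTT and high salt. You need to both open the vesicles and disperse the casein. I'd consider these causes:

1. Reporter is caught in casein aggregates, which fibroblasts lack. Replace carbonate with a buffer that dissociates micelles: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. Don't raise the Tween, which can strip bound protein.
2. Cargo is still enclosed in unopened or resealed vesicles. Freeze-thaw in hypotonic buffer, then extract dilute membranes, titrating saponin up to 0.5% if needed. Keep saponin in the washes.
3. Milk fat globules are carrying adsorbed protein upwards. Blot for perilipin 2 and, if it is present, remove the fat more thoroughly.

Check this in your mice by splitting one preparation into untreated, carbonate alone, carbonate plus saponin, and the pH 7.4 buffer. After 30 minutes on ice, pellet, wash and float each. Blot supernatants and fractions for reporter, β-casein, PDI and an integral marker, which must still float. Reporter leaving with β-casein and PDI supports incomplete extraction by carbonate, though it doesn't exclude weak binding in vivo. Avoid αs1-casein as a soluble control, since it has a membrane-associated form.

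If a residue survives, mix reporter-containing whey with nontransgenic homogenate to test for adsorption during preparation. Then report the residual percentage alongside β-casein and, if available, the anchored reporter. Your control needs a clear difference, but it needn't reach zero.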